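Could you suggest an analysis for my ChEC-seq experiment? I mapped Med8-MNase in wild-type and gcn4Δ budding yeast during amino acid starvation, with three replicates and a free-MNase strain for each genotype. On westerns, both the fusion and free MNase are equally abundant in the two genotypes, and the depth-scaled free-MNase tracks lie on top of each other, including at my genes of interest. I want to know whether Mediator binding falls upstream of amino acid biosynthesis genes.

You can divide each fusion signal by its genotype-matched free MNase as usual. That division misleads when a mutation changes how much control enzyme is made or how readily it cuts. A control signal that doubles by itself looks like halved binding, and you would then use each gene's transcription end site in the same library as the reference. Your blots and overlaid tracks show that the deletion has left the denominator alone.

1. Fix your list of biosynthesis genes before looking at differences.
2. In every library, sum the signal in the 500 bp upstream of each transcription start site, respecting strand.
3. Scale to counts per million, average replicates that agree, and drop genes whose control counts are too low for stable ratios.
4. Calculate log2(fusion/free MNase) for each genotype, then subtract the wild-type value from the mutant value.
5. Compare the genotypes across your list with a Wilcoxon rank-sum test.

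Read a downward shift as reduced Mediator enrichment, and confirm any promoter central to your argument by ChIP.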